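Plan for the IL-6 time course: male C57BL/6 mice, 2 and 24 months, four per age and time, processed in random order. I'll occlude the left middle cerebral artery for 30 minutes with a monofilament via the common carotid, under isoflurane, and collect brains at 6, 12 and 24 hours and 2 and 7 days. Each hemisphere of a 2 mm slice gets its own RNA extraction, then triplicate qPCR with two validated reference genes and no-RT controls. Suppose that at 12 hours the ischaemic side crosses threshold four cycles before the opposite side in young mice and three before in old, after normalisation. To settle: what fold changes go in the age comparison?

Let's start with the arithmetic. With amplification near 100% efficiency, each cycle is a doubling, so four cycles gives us 16-fold and three gives 8-fold.

Could anaesthesia and neck surgery produce that? Both can shift cytokine expression, but the two hemispheres share those exposures. To mislead us, the effect would have to be strongly one-sided, and carotid manipulation alone is unlikely to rival 30 minutes of ischaemia. We would need shams to interpret changes on the opposite side, but the side-to-side ratio is reasonably protected.

Next we look at the denominator. Ageing can raise brain IL-6, and the opposite hemisphere can respond to stroke too. If it held twice as much transcript in old mice, which is plausible, the two ischaemic sides would contain equal amounts. Our ratios would still be correct, but we couldn't read them as showing less IL-6 in the old lesion. The separate extractions already let us check this.

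So we enter 16-fold for young and 8-fold for old, labelled as ischaemic relative to contralateral at 12 hours. We compare ages using each mouse's ΔΔCt, and show each hemisphere's normalised expression alongside. The estimated relative induction is half as large in old mice.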